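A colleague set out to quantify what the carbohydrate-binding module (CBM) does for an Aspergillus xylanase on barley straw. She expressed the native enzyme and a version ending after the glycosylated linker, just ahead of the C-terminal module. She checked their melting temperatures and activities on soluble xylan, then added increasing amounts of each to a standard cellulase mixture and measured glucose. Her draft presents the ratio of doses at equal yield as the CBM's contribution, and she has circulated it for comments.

The equal-yield comparison is sound, but a control is missing. Her mutant carries an exposed glycosylated linker, which can be a liability on straw even when stability and soluble-xylan activity are normal. Her ratio could therefore be a few times too large. Other linkers appear harmless or helpful, and published experience is mixed, so she should check hers directly.

She should produce the catalytic domain without the linker in the same host. It should end before the Ser/Thr-rich segment but a few residues after the last helix in a homologous structure, because a flush cut risks weakening the fold. She should measure its melting temperature, add residues back if it is unstable, and digest well below all three melting points.

All three proteins then need parallel molar titrations covering at least a hundredfold range. Her original ratio splits into two factors:

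(bare-domain dose/native dose) × (linker-bearing dose/bare-domain dose).

She should estimate both, with errors, at several glucose targets. If the second is near one, her conclusion stands. If it is clearly larger, she should show both and headline the first as the net benefit of CBM plus linker.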